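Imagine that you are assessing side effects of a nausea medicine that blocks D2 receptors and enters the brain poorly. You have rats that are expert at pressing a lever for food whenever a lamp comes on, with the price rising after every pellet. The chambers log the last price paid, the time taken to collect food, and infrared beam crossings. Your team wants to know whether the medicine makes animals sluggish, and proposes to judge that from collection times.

Ask yourselves how often those rats have run to that food tray. They have done it thousands of times, always after the same click. An action so thoroughly drilled can remain fast when dopamine receptors are mildly blocked. The wandering that nobody asked the rat to do may fade sooner.

So I want two predictions from you. At marginal exposure, lever work and collection speed may well stay level. Beam crossings may nevertheless decline.

To test the second prediction, take the crossings at each beam and divide by the minutes the session lasted. Otherwise, a rat that quits early will look sluggish simply because you watched it for less time. Set each rate against that animal's vehicle rate from the same experiment. If rates are down throughout the chamber, flag possible motor suppression, however briskly the food was collected.

Keep in mind that the training explanation is a hypothesis, and that the pattern has only modest support, from mice using touchscreens. Levers take more effort, so establish the ordering in your rats and check it with a second D2 blocker.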